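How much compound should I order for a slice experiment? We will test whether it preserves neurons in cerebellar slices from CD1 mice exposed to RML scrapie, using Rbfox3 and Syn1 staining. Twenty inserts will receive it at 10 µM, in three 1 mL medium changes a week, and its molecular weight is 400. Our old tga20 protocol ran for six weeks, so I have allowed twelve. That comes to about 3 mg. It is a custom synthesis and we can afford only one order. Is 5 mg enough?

**Best answer:** Order about 15 mg, because you need to dose for 24 weeks and cover a backup batch.

Wild-type slices can follow roughly the living mouse's timetable. With CD1 and RML, prion load levels off at around eleven weeks, but expect detectable neuronal and synaptic loss only from about twenty. At twelve weeks, your compound would probably have no measurable damage to prevent. Good cultures survive to day 168, so make that your primary comparison and put most replicates on days 140 and 168.

Each insert needs 24 × 3 × 1 mL = 72 mL, so twenty need 1.44 L. At 4 mg/L, that is 5.8 mg. Double it for the backup, since poor cultures can die midway, and add 25% overage to reach 14.4 mg.

Before judging protection, confirm that untreated infected slices have lost staining relative to age-matched mocks. Otherwise, the result is inconclusive. This timing rests on limited evidence from one laboratory, but shorten it only if your own pilot shows earlier loss.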